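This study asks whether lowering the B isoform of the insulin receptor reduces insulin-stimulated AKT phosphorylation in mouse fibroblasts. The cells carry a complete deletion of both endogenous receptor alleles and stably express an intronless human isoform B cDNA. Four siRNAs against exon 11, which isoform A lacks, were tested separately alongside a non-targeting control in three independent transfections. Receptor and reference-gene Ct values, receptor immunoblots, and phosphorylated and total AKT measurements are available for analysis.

The analysis will treat this as an ordinary single-transcript knockdown. In cells expressing several isoforms, an siRNA matching only one often moves the others up or down, which makes it necessary to measure each isoform for each siRNA. Here, the endogenous gene is deleted and the intronless cDNA supplies only isoform B. There is no isoform A to shift, so no isoform ratio will be calculated.

For each sample, ΔCt will be the receptor Ct minus the reference-gene Ct. Subtracting the ΔCt of the matched non-targeting control will give ΔΔCt, and the remaining receptor transcript will be reported as 2^(−ΔΔCt). Immunoblots will be used to check that the protein also falls.

Phosphorylated AKT will be normalized to total AKT and compared with the control from the same transfection. Each siRNA will be reported separately, with the independent transfection as the unit of replication.

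A reduction that recurs across effective siRNAs and follows the depth of knockdown will support dependence on the receptor. An effect confined to one siRNA will be flagged as possibly off-target.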